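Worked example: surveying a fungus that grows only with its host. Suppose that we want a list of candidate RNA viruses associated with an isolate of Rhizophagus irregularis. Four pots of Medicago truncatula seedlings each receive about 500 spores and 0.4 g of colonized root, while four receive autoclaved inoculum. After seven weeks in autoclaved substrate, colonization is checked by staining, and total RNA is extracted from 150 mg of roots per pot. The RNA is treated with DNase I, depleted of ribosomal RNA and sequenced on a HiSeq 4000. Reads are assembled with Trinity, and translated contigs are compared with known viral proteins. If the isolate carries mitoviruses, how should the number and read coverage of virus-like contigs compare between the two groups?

Colonized roots should yield more virus-like contigs, with mitovirus contigs well covered in those pots and absent or at trace levels in the controls. Mitoviruses replicate in fungal mitochondria, so their RNA accumulates where the fungus grows, while autoclaved inoculum supplies no living host. Each reasonably abundant virus should give a contig of roughly 2 to 3.5 kb encoding an RNA-dependent RNA polymerase, with coverage tending to rise with colonization.

Could transcripts of virus-derived segments in a host genome mislead us? Segments in the Medicago genome are present in both groups, so they would generally form a shared background. A transcribed fungal insertion would follow colonization, but such relics are usually fragmentary or interrupted by mutations, and they seldom resemble a well-covered, genome-length RNA with an intact polymerase gene. At most, they would add an occasional entry to a list that is only meant to contain candidates, leaving the contrast intact.

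The contigs consistently found in colonized pots and missing from the controls therefore form our list of candidate viruses for this isolate.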